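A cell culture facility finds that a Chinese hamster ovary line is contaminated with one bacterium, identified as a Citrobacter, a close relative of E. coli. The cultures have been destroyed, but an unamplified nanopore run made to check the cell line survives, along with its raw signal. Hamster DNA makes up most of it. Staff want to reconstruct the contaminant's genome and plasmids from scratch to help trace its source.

**Question 1. Why not assemble everything that fails to match hamster?**

Unmatched does not mean bacterial. Hamster repeats remain in that pool, where they exaggerate coverage, fragment the assembly and can masquerade as plasmids.

**Question 2. How should the reads be chosen?**

Also require Dam 6-methyladenine, which Citrobacter has and hamsters lack. No bacterial reference is needed. Basecall with a matching modification model, retain the MM and ML tags, and separate out hamster-aligned reads. Classify each read's Dam sites as methylated above probability 0.8 or unmethylated below 0.2. Begin by keeping non-host reads with at least three classified sites and a methylated share of one half or more. Move that cutoff into the valley below the methylated peak, where hamster reads rarely pass, and then assemble.

**Question 3. How can staff check the outcome?**

They should look for a simple graph, the dam gene, and methylated plasmids unrelated to hamster repeats. Support for the approach is narrow, so they should also assemble the full non-host pool and a random subset matching the selection in size. Small plasmids may lie among the rejected reads.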